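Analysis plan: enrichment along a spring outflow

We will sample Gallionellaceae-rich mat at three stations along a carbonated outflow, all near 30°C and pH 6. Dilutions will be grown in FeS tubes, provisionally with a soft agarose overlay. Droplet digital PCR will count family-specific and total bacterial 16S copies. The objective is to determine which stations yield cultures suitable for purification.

The soft overlay is the consequential detail. It leaves Gallionellaceae from such mats below a tenth of bacterial copies, so every station could look unpromising. Digital PCR would count the same poor enrichment as qPCR.

We will therefore cast the FeS plug at about 45° on one side of a 0.5% agarose base, leaving an FeS-free shelf, and add 4.0 mL of site-matched liquid medium under air. Tubes will receive 100 µL of 10^-4, 10^-5 or 10^-6 dilutions and incubate for 14 days at 30°C.

The primary outcome will be Gallionellaceae copies divided by total bacterial copies in shelf precipitate, after correcting each assay for template dilution. Stations will be compared within each inoculum dilution. We expect a minority at 10^-4 and a large majority at high dilution, so pooling would obscure the best cultures.

A high share will not be taken as recovery of a station's dominant lineage, which this procedure can miss. Each station's best tube will enter three or four dilution series to 10^-7, followed by purity testing and identification by sequencing.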